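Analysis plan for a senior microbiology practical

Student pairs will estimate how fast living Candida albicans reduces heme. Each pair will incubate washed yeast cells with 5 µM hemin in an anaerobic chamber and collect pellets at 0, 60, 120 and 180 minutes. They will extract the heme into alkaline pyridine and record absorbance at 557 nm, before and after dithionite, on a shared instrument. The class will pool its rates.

Only pellets extracted anaerobically with 10% pyridine in 0.2 M NaOH will enter the analysis. These give fairly stable readings, whereas extraction with the conventional 40% reagent produces a rising ferrous signal that exaggerates reduction. Students will allow 1–2 minutes of contact, centrifuge away the cells, adjust the supernatant to 20% pyridine and seal their cuvettes inside the chamber.

Following blank and baseline correction, each pair will compute percent reduced as 100 × A557 before dithionite / A557 after, and regress it on incubation time. The class result will be the mean slope.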